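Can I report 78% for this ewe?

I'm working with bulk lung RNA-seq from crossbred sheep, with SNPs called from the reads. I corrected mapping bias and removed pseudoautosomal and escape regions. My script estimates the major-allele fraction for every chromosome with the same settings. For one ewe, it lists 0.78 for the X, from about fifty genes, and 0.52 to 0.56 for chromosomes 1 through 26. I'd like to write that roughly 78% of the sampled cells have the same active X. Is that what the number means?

Yes, that is a reasonable reading.

It would fail if the library were imbalanced beyond the X, as some public samples are, perhaps through pooling, contamination or chimerism. You would see that as an estimate of 0.60 or higher on either of the two autosomes closest to the X in size. Your script has already treated all her autosomes the same way, and every one sits in the normal 0.50–0.60 range. That problem is absent, so finish the analysis as usual.

1. Keep your bias-corrected counts, using sites with at least ten reads on each allele and only the deepest site in each gene. Leave out sites whose average reference fraction over your sheep is below 0.40 or above 0.60.
2. Keep your existing mask, since regions expressed from both X copies would drag the estimate toward one half.
3. Take the final number from a folded fit, if that isn't what your script does already. Set x = max(r, 1 − r) for each reference fraction r, then fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood with μ restricted to 0.5–1. Fifty genes comfortably clears the ten-SNP minimum.
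4. Report μ as an approximate cell fraction. You can get an interval by resampling the SNPs and refitting.

Don't worry that the autosomes aren't exactly 0.50. Taking the larger allele at each site turns counting noise into a small upward shift. Your X value is well above that range, and well short of the near-total skew at which heterozygous sites vanish from RNA calls.

You could write, "Approximately 78% of cells in the lung sample shared the same active X, whose parental origin was not determined." Keep the statement about this tissue, because her other organs may differ.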